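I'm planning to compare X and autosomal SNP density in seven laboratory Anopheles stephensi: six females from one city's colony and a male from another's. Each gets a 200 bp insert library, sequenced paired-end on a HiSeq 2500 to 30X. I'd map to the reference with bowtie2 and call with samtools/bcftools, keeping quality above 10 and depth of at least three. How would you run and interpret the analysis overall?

SNP calling needs enough reads to distinguish an allele from error, and at 30X the females have plenty everywhere. The male has one X, so he'll get about 15X there. Would that lose enough variants to matter? All those reads report a single allele, just as many per copy as on his autosomes, and falling below three reads will be rare in mappable sequence. You also sample 13 X chromosomes against 14 of each autosome, which shifts expected SNP counts by only a few percent, roughly speaking. So his coverage won't create a substantial X deficit.

I'd go ahead: trim, map, mark duplicates and call jointly, setting his X to haploid. Apply your filters, then divide SNP counts by callable bases for each arm and in windows of about 100 kb. I'd read a clearly lower X density as real lower variation in these colonies. The simple neutral expectation is about three-quarters of the autosomal value, and colony bottlenecks or selection could push it further down.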